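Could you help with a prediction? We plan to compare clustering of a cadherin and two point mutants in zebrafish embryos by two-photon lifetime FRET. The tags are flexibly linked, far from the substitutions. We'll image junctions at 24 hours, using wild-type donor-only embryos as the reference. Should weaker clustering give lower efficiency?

You are treating a number measured on one construct as known for three. When an assumed value is wrong, the estimated ones bend to compensate. Simulators see this when they fix the noise too low in an energy fit, and the curve grows false wiggles to cover the difference.

Here it is efficiency that bends. A mutant with a shorter unquenched lifetime would show inflated FRET, hiding weaker clustering, while a longer one would mimic a loss.

In a GFP-tagged receptor that behaves normally, a remote mutation can shift that baseline by as much as the FRET effect, for unknown reasons. Your cadherin may or may not do so. Include donor-only embryos for every variant in each session, and calculate each efficiency against its own amplitude-weighted junctional baseline.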